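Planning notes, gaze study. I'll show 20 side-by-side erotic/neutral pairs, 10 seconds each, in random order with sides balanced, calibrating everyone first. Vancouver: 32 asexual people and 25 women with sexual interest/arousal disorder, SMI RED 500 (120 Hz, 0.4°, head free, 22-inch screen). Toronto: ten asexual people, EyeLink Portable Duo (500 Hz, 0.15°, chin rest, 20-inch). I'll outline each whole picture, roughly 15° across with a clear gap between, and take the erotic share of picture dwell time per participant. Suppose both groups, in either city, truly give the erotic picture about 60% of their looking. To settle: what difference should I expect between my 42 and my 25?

My first concern is that ten of the 42 asexual participants use a different tracker, while none of the 25 do, so an equipment effect could appear as a group effect. I need to see how large that could be.

Spatially, I am comparing errors of 0.4° and 0.15° with pictures about 15° wide. Even if head-free accuracy worsens to a degree, only fixations near the edges are at risk, and the gap keeps them from being credited to the other picture. The screens differ by about 10% in size, which hardly matters for such large regions. In time, samples arrive about every 8 or 2 milliseconds, against fixations of roughly 250 milliseconds and trials of 10 seconds. Both systems resolve dwell comfortably.

The head-free system may also lose more data, and the two systems may divide gaze into fixations differently. That could alter total seconds or fixation counts, but I am taking a share of picture dwell. Losing a tenth of the data turns six seconds against four into 5.4 against 3.6, which is still 60%. Loss would have to favour one kind of picture, and balancing sides protects me against a tracker that performs worse on one side. Even an unlikely four-point shift in Toronto would move the pooled asexual mean by only 10/42 of that, or about one point.

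I should expect essentially no difference, with both groups near 60%, and pooling the cities is reasonable for this measure. If the standard deviation between participants is roughly 10 to 15 percentage points, the standard error of the group difference is about 2.5 to 4 points. An observed gap of a few points in either direction would therefore be ordinary sampling variation, and probably larger than anything the trackers contribute.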